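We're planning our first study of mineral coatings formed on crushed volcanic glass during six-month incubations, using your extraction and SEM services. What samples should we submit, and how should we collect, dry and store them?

Please send unreacted glass, incubated glass from each treatment, and controls incubated without your amendment or inoculum, ideally from three independent vessels each. The unreacted split matters because extractants also dissolve fresh glass, and adhering dust can resemble a coating. It isn't a fixed background to subtract, though. Even washed glass may yield more to acetate and oxalate before incubation than after, probably because reactive crushed surfaces dissolve away. Report both yields, judge treatments against the incubated controls, and use SEM and extract element ratios as your evidence for coatings.

1. Before starting, sieve to a narrow range, such as 125 to 250 µm, sonicate in ethanol until the rinse is clear, then dry and split. If fines are part of the experiment, keep them and send some washed glass too.

2. Set up separate treatment and control vessels to sacrifice at, say, one, three and six months. Allow about 5 g per sample for extractions and 0.5 g for SEM, and confirm amounts with us beforehand. If the glass will be in soil, use mesh bags so you can recover it.

3. At harvest, record pH and keep some solution filtered to 0.2 µm, acidifying one portion for metals. Lift the grains out with a plastic spoon, and save loose fines separately, as they may contain much of the new material.

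4. Rinse briefly with deionised water, then ethanol, so that pore water doesn't dry into salt crusts. Don't sonicate, sieve or grind reacted grains.

5. Air-dry in a thin, covered layer at room temperature, since oven heat alters poorly crystalline phases. Freeze-drying suits material rich in fines. Either can crack gel layers, so don't interpret cracks as weathering features.

6. Store in labelled, rigid vials somewhere dark and dry, pad them for shipping, and keep a reserve. Include the glass composition, solution recipe and drying history.

Contact us before harvesting anoxic samples, which need handling without oxygen, or biofilms, which need fixing while wet.

Request both whole-grain mounts and polished sections, for texture and thickness respectively. Six-month coatings may be well under a micrometre thick, too thin for clean EDS analysis, so send one early pilot sample to see whether TEM or XPS would be needed.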